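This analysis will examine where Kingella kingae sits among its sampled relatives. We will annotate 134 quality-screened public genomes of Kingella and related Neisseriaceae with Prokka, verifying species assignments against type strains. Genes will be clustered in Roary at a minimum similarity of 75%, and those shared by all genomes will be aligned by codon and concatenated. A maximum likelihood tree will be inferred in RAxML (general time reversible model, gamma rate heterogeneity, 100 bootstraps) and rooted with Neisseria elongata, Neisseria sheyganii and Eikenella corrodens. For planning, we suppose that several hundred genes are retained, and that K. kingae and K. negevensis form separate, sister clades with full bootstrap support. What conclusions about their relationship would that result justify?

The 75% cutoff determines which genes enter the alignment, so could it have produced the grouping? It mainly removes fast-evolving genes, and removes them from every genome alike, while branching is inferred from substitutions within those retained. To create false sisters, it would have to favour genes sharing the same misleading history, which is unlikely across several hundred conserved genes in one family. A different reasonable cutoff should change gene count and branch lengths while leaving this node intact. The result would justify concluding that K. kingae and K. negevensis are distinct, monophyletic lineages and each other's closest relatives among the species sampled.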